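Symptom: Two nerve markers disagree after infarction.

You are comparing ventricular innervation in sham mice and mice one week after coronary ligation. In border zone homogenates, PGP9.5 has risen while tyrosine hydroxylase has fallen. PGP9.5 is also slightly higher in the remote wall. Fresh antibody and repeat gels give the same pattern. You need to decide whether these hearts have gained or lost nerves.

Most PGP9.5 (UCHL1) in mouse ventricle appears to come from cardiomyocytes, even before injury. Infarction raises their expression, especially at the border but also remotely, so the band can strengthen while nerves disappear. Changing the loading control will not help.

To settle the question, use intact tissue, first checking fiber preservation in a post-fixed cryosection if it was snap-frozen. Label PGP9.5, tyrosine hydroxylase and cardiac troponin T together, and image equivalent regions, depths and orientations. In each group, threshold against the muscle signal and mask only fiber-shaped structures outside myocytes. Express their area as a fraction of myocardial area, then divide each heart's average by the sham mean. Verify the direction with tyrosine hydroxylase fibers, and measure myocyte size to detect dilution by hypertrophy.

If everything was homogenized, normalize tyrosine hydroxylase to total protein and report sympathetic marker abundance. Its fall could mean fewer fibers or less enzyme per fiber. Describe PGP9.5 as total myocardial UCHL1. Its exact neuronal share is poorly established, and finding yours requires denervated or cell-specific knockout hearts.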